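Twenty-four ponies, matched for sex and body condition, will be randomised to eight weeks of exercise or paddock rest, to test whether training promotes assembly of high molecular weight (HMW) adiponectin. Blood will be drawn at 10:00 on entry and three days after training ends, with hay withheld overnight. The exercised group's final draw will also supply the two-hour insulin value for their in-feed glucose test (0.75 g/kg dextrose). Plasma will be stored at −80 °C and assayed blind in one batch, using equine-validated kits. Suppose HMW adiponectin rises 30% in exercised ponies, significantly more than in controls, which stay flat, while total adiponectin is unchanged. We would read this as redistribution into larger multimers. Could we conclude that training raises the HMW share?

To credit training with a higher HMW share, I need the ratio to be measured properly, the change to outlast the last exercise bout, and the groups to differ only in training when sampled.

The measurement looks sound. The kits are validated for horses, and one blind batch removes run differences and reader bias. Entry samples will spend eight weeks longer frozen, but that applies equally to controls. If HMW rises 30% while total holds steady, the share rises, although that could reflect altered secretion or clearance as well as assembly.

Randomisation and concurrent controls cover starting differences and season, and the fixed hour covers daily rhythm. Three days should clear the immediate effects of exercise, and a plasma volume shift would cancel in the ratio anyway. Any fat loss would be part of the training effect.

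That leaves the ponies' state at sampling. With hay withheld overnight, I am tempted to call every sample fasted. But the exercised group's final draw is also their two-hour insulin sample, so they must have eaten dextrose at about 08:00. For a 250 kg pony, that is nearly 190 g, plus the carrier feed. No such meal is described at entry or for controls. The only fed samples are therefore exactly those in which the rise appears.

Could two hours matter? Adiponectin has a large circulating pool that turns over fairly slowly, which makes me doubt that a meal would produce the whole 30%. However, ponies can mount very large insulin responses, and insulin influences adiponectin secretion and may affect the multimers differently. Nothing here establishes the size or direction of that effect. An unchanged total doesn't reassure me, because an acute shift among forms could leave it unchanged too. Nor could I adjust the meal away statistically, since it coincides completely with having trained.

As designed, then, I couldn't conclude that training raises the HMW share. I would take the final adiponectin sample fasted at 10:00 in both groups, then feed the dextrose and draw a separate insulin sample two hours later. If the same pattern appears in those fasted samples, it would support the conclusion.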